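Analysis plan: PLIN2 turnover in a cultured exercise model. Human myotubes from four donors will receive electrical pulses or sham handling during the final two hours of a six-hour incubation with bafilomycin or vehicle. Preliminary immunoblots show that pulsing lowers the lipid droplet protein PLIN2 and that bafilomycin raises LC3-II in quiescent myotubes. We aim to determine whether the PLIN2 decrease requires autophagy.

Interpretation will depend on verifying inhibition in pulsed wells, since current can largely abolish signs of blockade seen at rest. Support for this effect is sparse and may not extend to muscle.

All arms will be lysed immediately after the last pulse to prevent marker reaccumulation. Using LC3-II normalized to a loading control, we will calculate, per donor, R = (pulsed bafilomycin − pulsed vehicle)/(sham bafilomycin − sham vehicle), requiring a clearly positive denominator. If R lies well below one relative to donor variation, continued PLIN2 loss will be reported as inconclusive regarding autophagy.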